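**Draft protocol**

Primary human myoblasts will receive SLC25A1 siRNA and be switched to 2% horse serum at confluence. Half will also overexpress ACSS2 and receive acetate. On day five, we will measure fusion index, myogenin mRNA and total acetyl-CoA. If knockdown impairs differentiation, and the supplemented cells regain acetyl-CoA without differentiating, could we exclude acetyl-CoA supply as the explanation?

**Comments**

The rescue enters metabolism by a different path from the one being blocked. A negative result is ambiguous in any such design, because a compound's usefulness can depend on how it was made, probably through separate pools that bulk assays merge.

Myoblasts might need acetyl-CoA specifically from citrate and ACLY, in which case you would exclude a real mechanism.

ACSS2 cannot be presumed to cover for that route in a fate decision. In airway basal cells lacking citrate export, it raises acetyl-CoA but, with acetate, further reduces ciliation, whereas imported citrate gives partial rescue. Acetate can restore histone acetylation in some other cells, so muscle needs its own test.

1. Measure SLC13A5, and express it if the myoblasts lack it.
2. Differentiate knockdown cells with and without citrate, confirming that intracellular citrate rises.
3. Vary ACSS2 and acetate independently in control and knockdown cells, allowing for benefit or harm.
4. Include an ACLY knockdown. If it matches the defect, and citrate improves fusion after SLC25A1 knockdown where acetate fails, report support for dependence on the citrate route.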